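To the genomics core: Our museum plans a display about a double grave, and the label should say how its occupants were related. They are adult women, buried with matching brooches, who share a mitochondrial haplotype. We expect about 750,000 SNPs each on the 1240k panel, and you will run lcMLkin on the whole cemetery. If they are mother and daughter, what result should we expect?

Your label would depend on a single estimate that nothing else in the grave can contradict. In that position a wrong answer looks as convincing as a right one, because a genome-wide summary discards the detail that could expose it.

The estimate is k0, the proportion of the genome where the women share nothing by descent. Expect about zero for mother and daughter, against 0.25 for sisters. However, lcMLkin can place a parent and child inside the sibling cluster even above 500,000 SNPs each. Neither the reason nor the frequency is known. Sex, age and mitochondria allow both readings here, so you could end up presenting a mother as her daughter's sister.

We will therefore run two checks wherever the pair falls. After imputing each woman separately with GLIMPSE, we will run ancIBD, where mother and daughter should share nearly all their autosomes in a few very long segments. Sisters share about three quarters, in more pieces. We will also plot mismatch rates in windows along each chromosome, expecting a steady three quarters of the unrelated rate, without the long rises and dips of sisters. If both checks agree, print their answer. Otherwise, print "mother and daughter, or sisters".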